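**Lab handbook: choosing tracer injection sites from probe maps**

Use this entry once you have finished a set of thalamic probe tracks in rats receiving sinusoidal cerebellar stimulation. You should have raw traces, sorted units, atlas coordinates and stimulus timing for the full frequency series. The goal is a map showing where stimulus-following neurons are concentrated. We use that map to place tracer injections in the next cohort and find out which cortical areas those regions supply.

1. **Clean the traces before labeling units.** Subtract a moving cycle-averaged artifact template, then compare spike shapes across phases. Harmonics survive a notch at the fundamental, and either they or missed spikes at both current extremes could put false double peaks on the map.

2. **View every unit's phase histogram at every frequency.** Expect many to show two peaks about 180° apart near the best frequencies, around 100 Hz under anesthesia. The likely source is converging output from differently oriented Purkinje cells. Awake rats may differ.

3. **Always calculate two scores.** From the phases θ, obtain PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Opposite peaks cancel in the first and add in the second. This step matters most, because a map built on PLV1 alone can show a hole in a strongly driven region and send the injection elsewhere.

4. **Mark responders by the higher score.** Require more than 4.2/√N for N spikes. This leaves a margin over the 1% chance level, which is about 2.3/√N for independent spikes.

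5. **Measure chance yourself.** Rescore with dummy cycle lengths unrelated to the stimulus or its harmonics, and account for the number of frequencies. Otherwise, a patch of bursty cells could pass as a target.

6. **Tag responders as bimodal where PLV2 exceeds PLV1.** The comparison is needed because one sharp peak raises both. Do not read the tag as anatomy, since unequal opposing inputs can give one peak when locking is weak.

7. **Graph both scores and the bimodal fraction by frequency.** This shows which frequencies to map. Use separate color scales, because peaks must be half as wide to score equally on PLV2.

8. **Check the delay.** Divide each peak's slope of unwrapped phase against frequency, in radians per hertz, by 2π. Expect roughly 5 ms. A value near zero suggests artifact.

9. **Map the responder fraction and choose the site.** Redraw it with other cutoffs, since a sound target should stay put.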